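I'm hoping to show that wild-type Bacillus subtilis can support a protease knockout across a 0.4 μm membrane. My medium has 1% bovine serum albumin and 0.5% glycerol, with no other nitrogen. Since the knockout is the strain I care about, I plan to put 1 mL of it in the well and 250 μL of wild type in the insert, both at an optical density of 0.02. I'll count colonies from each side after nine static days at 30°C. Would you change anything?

Yes, swap the strains. The knockout share is its density times its volume, divided by the sum of those products for both compartments. Yours is 0.02/(0.02 + 0.005), or 80%. With that layout, neither strain grows measurably in nine days, and you could wrongly conclude that the protease's benefit cannot be shared.

Probably the knockout drains nutrients that only the wild type pays to release. It might instead use up carried-over nutrients and merely delay the wild type's start.

With wild type in the well, the share drops to 20% and both grow well under your conditions. Include each strain opposite sterile medium, plus the pair on 0.5% glutamic acid with glycerol. If that last control fails, look for antagonism or a setup problem.

Rescue may still come with a smaller yield, though labs disagree on how mixtures fare. To check yours, keep the wild-type inoculum constant, try 0, 20, 50 and 80% knockout at high and low albumin, and follow each to its plateau, giving flat cultures much longer.

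For the rescue itself, load the wild type into the well.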